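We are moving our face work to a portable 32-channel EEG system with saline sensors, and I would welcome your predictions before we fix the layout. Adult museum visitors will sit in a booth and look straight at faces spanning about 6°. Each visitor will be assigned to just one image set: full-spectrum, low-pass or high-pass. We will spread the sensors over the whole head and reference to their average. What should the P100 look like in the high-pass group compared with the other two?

Be prepared for that group to show a negative peak at O1, O2 and Oz during the P100 period. This can happen with small, central high-pass faces in average-referenced adult EEG, and portable equipment or separate groups won't protect you. An automatic search for the occipital maximum could then give you a group difference that is not a P100 difference.

Laboratories have mixed results here, including on whether the high-pass P100 comes sooner or later and is reduced or enlarged. Leave the direction open and check it as follows.

First, include PO7 and PO8 in your layout as the measurement sites for all three groups. Record O1, O2 and Oz as well, but keep them out of the measurement cluster, since opposite signs cancel.

Next, view each group's waveform at those five positions through the N170. An average of all visitors could conceal the inversion.

Then try 60 to 140 ms as a common window, lengthening it for everybody if any group's peak meets the boundary.

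Finally, withhold the P100 label from any group with no positive lateral peak, and compare the others at PO7 and PO8.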